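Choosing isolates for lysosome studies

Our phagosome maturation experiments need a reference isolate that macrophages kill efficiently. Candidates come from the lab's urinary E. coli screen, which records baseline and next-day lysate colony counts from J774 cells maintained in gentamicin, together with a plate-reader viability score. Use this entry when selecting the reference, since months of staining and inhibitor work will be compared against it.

Most people would pick the biggest drop in counts. However, live bacteria exiting into gentamicin also produce that drop, even with normal viability scores.

1. Wash infected wells and give them about two hours without antibiotic, so emerging bacteria survive.
2. Plate medium and lysate separately to measure the proportion released.
3. Take timed colony counts of each candidate's macrophage-free supernatant, because optical density may miss initial growth. Shorten step 1 if bacteria multiply during it.
4. Choose a candidate with low retention and little release, because that combination supports real killing.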